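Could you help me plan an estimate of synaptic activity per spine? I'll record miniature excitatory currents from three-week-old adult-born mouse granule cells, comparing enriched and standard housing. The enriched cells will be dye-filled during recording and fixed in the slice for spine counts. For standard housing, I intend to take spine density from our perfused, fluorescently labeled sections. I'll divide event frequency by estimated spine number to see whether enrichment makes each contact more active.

Fill the standard-housing cells too. At this age, granule cells filled and fixed in slices display just over half the spine density found after perfusion, and even intensely filled cells can do so. Your enriched group alone would get the smaller denominator, making its events per spine look nearly doubled without any housing effect.

1. Begin with both groups in slices, using the same dye, fill duration, interval after cutting and fixation, at comparable brightness.
2. Before borrowing any perfused value, measure the gap under both housing conditions. Apply one anti-GFP stain to GFP-labeled perfused, unpatched slice and neurobiotin-filled cells, matching age, layer and depth. Count the fill channel as well.
3. Calculate the enriched-to-standard density ratio in each preparation, and transfer it only if the two agree.
4. Treat your quotient as a relative index. Some spines on the recorded cells might escape counting.

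Leave the perfused sections out of the denominator, and report events per counted spine in filled cells from both housing groups.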